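Anyone harvesting RNA-loaded vesicles would assume that, while the cells keep expressing the RNA, the harvest stays good. Yet after electrical pulses deliver DNA into stem cells, the vesicles' cargo can peak within hours and then fall, possibly because the cells recover. Late collections contain plenty of poorly loaded particles.

Gene regulation offers a similar surprise. To learn whether a gene's induction needs new protein, researchers stimulate cells while blocking protein synthesis. Some transcripts lag and then catch up, probably through stress signalling and lost feedback. Measured late, they appear never to have needed protein at all.

In both cases, the informative difference expires before anyone looks.

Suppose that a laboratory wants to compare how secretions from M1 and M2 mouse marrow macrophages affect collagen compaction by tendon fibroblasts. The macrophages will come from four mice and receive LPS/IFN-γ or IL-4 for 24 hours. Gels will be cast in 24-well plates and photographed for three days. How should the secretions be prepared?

Polarisation, like a pulse or a stimulus, starts a clock. The tempting method is to wash away the agents and collect during the second day. In human THP-1 macrophages, however, that wash also removes the early M1 burst of TNF-α, IL-1β and IL-18, which can erase subset differences in compaction. Mouse cells may do likewise and be wrongly judged equivalent.

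Earlier sampling rescues the vesicles and the transcripts, but here it is only half a remedy, since first-day medium contains agents that alter compaction themselves.

Collect at 24 hours, refeed without agents, and collect again at 48. Assay both harvests for those three cytokines, along with IL-6, IL-12, MCP-1 and TGF-β. If the distinguishing factors fade, make agent-free recombinant cocktails at the mean first-day concentrations. Treat gels with plain medium, early medium, agents alone, cocktail alone and cocktail plus agents, all at equal serum. Compare the cocktails alone once adding back the agents has reproduced the early medium's effect.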